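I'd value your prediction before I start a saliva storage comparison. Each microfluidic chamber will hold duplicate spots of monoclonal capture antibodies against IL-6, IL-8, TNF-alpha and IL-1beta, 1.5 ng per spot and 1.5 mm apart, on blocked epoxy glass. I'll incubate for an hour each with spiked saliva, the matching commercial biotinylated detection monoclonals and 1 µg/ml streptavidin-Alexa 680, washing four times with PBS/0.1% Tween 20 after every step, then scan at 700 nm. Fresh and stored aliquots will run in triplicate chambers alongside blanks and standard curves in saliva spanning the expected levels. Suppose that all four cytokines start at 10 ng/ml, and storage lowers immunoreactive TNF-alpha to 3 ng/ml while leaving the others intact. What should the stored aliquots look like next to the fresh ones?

Each spot captures its own cytokine, and the detection antibody and labelled streptavidin then build a signal that increases with the amount captured. Because the dye is bound in place and the spots are 1.5 mm apart, each one reports separately, even though they share a chamber.

I do wonder whether 10 ng/ml is high enough to saturate the spots and hide a loss. But 1.5 ng of antibody is about 10 fmol, while each microlitre of sample holds only roughly 0.2 fmol of TNF-alpha trimer. Even with some antibody inactive, microlitre volumes leave spare capacity, and your saliva standards span these levels, so they will account for ordinary curvature and matrix effects.

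So I'd expect clearly dimmer TNF-alpha spots in the stored aliquots, reading about 3 ng/ml against 10 ng/ml in the fresh ones. Their blank-subtracted fluorescence should be around 30% of fresh, or somewhat higher if the curve bends. IL-6, IL-8 and IL-1beta should match the fresh aliquots within replicate scatter, each reading about 10 ng/ml.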